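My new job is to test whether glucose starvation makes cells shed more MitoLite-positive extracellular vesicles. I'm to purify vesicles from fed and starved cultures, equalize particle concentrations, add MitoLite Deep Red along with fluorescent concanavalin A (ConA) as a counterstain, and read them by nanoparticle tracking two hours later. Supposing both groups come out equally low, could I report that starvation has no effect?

Calling something a counterstain makes it sound like a bystander, but it will be on the particles while my main probe is trying to label them. Two reagents can get in each other's way without competing for a target. If the readout is pushed to the floor, real differences disappear with it.

That is a live possibility here, since ConA can take away almost the entire MitoLite signal when they go in together. It might block entry or it might quench; I don't know which. Starvation could double the stainable fraction and I might still see two negligible counts. I couldn't call that no effect.

I'll put MitoLite in first, 1 µL per 10 µL of vesicles, and leave it dark at room temperature. With no established interval, I'll try an hour, then add 1 µL of ConA without washing and wait another hour.

I also need single stains for both fed and starved vesicles, because I can't assume they'll lose the same proportion. For each channel I'll divide the dual-stain positive fraction by the single-stain one. If the shortfall is beyond replicate variation, I'll extend the first step or cut the ConA.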